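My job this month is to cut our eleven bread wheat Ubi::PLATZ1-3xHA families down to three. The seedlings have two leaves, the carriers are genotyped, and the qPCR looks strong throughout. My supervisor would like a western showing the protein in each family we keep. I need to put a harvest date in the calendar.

I should wait for the four-leaf stage and dissect apices with their unelongated nodes, sacrificing spare carriers. Native PLATZ1 is highly expressed there, and the protein can build up, whereas expanded leaves apparently feed it to the proteasome however good the qPCR looks. This rests on few plants, so I'll first check both tissues against nontransgenic controls. No family gets dropped for an empty leaf lane. Instead, I'll expose its live leaf protoplasts to 50 µM MG132, with a DMSO control, and look for a band emerging across zero, two and four hours.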